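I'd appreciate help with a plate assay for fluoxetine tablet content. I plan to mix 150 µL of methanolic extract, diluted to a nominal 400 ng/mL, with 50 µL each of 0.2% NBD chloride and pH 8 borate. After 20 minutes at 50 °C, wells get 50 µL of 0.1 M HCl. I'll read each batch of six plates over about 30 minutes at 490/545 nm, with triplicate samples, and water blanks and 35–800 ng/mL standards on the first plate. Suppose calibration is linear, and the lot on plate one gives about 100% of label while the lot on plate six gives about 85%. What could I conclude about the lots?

Since the low lot is also read last, I want to follow a fluoxetine molecule through the wait. During heating it becomes an NBD adduct, joined by a sturdy aryl–nitrogen bond. The acid then stops further labelling and suppresses fluorescence from hydrolysed reagent. After that, the adduct sits in mildly acidic aqueous methanol for up to half an hour, seeing intense light only briefly in the reader.

Could it decay enough to explain the gap? Losing 15% in 30 minutes requires a half-life of about two hours. That is implausibly fast for an NBD amine under these mild conditions and away from bright light. Plate six also receives no excitation while the others are being read, so bleaching does not accumulate across the batch.

Its surroundings could change as the well cools and methanol evaporates. Cooling generally brightens the dye, which would make the last plate read higher. Methanol loss leaves a more aqueous, quenching solvent, though it also concentrates the adduct. With plates covered while waiting, I would roughly expect a few percent of drift, well short of 15%.

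The water blanks do not quite match the methanolic extracts, but acid keeps the background low, and any offset applies to both lots. Both also fall well inside the linear range, at about 400 and 340 ng/mL.

I would conclude that the first lot is about on label and that the lot on plate six most likely does contain about 15% less fluoxetine, assuming equally complete extraction. Reading order is unlikely to explain that difference. Because 85% is below the usual 90–110% assay range, I would confirm it with a fresh extract beside standards on the same plate before formally rejecting the lot, and I would expect the shortfall to persist.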